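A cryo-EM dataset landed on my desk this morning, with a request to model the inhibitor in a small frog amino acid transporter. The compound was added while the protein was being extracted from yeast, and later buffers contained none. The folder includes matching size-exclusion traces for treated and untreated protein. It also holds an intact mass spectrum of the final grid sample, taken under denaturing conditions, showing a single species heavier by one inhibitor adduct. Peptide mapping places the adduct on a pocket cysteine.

The natural first move is to refine the map and fit the compound into the pocket, and here that is right.

I would hesitate if its presence rested on a reputation for tight binding in energized membranes. Such inhibitors can be missing after early addition and drug-free columns, yet bind purified protein without a gradient. In that case I would ask for new grids dosed after purification.

But this adduct survives denaturation, sits on a pocket cysteine and accounts for all the detectable protein in the final sample. The inhibitor is covalently attached, and it stayed through the columns. The matching traces also leave no size shift to investigate, so I have no reason to chase a host complex posing as an oligomer.

I'll use the existing data, build the protein, define the cysteine linkage and refine the ligand with suitable restraints. Other labs have mixed success with early dosing, so any new compound will need its own occupancy check. For this one, I'll inspect both half-maps as usual and model the portions they resolve.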